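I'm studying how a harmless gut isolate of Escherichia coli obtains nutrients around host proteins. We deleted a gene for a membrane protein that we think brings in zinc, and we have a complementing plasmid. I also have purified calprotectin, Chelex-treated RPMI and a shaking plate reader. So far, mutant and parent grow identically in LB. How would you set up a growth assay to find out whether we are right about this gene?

The natural first move is to keep both zinc and manganese low and titrate calprotectin. Unfortunately, the protein captures both. If your parent becomes starved of manganese, better zinc uptake won't help it, and the strains may look alike. Build your main series around surplus manganese and no added zinc.

1. Restore 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ to the treated RPMI. Include enough MnCl₂ to reach 25 µM in the finished wells.

2. Verify the surplus. Calprotectin in µg/mL divided by 24 equals the µM manganese it can hold, about 17 µM at 400 µg/mL.

3. Prepare the protein in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Combine one volume with four of medium, spanning 0–400 µg/mL final. The resulting calcium, about 0.7 mM, promotes tight binding.

4. Dilute overnight cultures 1:20 into unsupplemented treated RPMI. After an hour, inoculate the wells at 1:50.

5. Add comparison series containing neither metal, 25 µM zinc only, and both. Look for a mutant deficit with manganese only that disappears with zinc. Don't rely on rescue alone, because surplus zinc also occupies the protein's manganese site.

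6. Examine the curves, then scale the 10–12 hour readings to the same strain and medium without protein. Give IC50 values only for converged fits. Supply minimal zinc only if a strain cannot grow in the manganese medium even without calprotectin.

7. Confirm in LB with roughly 10–25 µM TPEN, using zinc rescue and your plasmid.

This approach rests on limited evidence, and experience elsewhere is mixed. The lowest effective manganese level is unknown, so use a trial plate to check tolerance, doses and timing. You would need a different design to study manganese uptake or calprotectin's overall potency.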